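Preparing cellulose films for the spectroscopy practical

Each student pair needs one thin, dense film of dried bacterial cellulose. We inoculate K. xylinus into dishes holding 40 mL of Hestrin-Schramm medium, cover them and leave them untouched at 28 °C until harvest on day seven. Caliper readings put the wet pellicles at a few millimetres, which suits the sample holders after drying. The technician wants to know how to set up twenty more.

Ordinary static culture is the natural first choice, and it is correct here. Anchoring in 1 mm mesh matters when repeated top-feeding submerges a floating pellicle and unbonded sheets form above it. These dishes receive nothing after inoculation, so that cause is absent.

1. Inoculate twenty dishes as before, without mesh, because unfed culture gives the dense film required.
2. Keep them still for seven days so that each surface film stays intact.
3. Lift, wash and dry the films, since growth largely stalls by then.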